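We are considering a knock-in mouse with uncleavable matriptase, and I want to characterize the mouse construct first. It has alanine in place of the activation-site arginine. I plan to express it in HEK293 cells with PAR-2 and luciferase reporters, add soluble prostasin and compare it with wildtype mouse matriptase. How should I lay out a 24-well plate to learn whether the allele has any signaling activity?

Build the plate around cotransfected, full-length, active prostasin with its membrane anchor intact. In HEK293 cells, the zymogen-locked mutant R614Q gives no response to soluble prostasin that stimulates wildtype, yet it signals when prostasin and HAI-1 are coexpressed. That false negative is established for R614Q and may or may not extend to your mouse construct. Yours also keeps its catalytic residues, so don't assume that it is exempt.

Give each test well 100 ng apiece of the prostasin, matriptase, HAI-1 and PAR-2 plasmids, plus 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter. Run wildtype alongside. For background, include each protease alone and catalytically dead versions equivalent to matriptase S805A and prostasin S238A.

Put your soluble treatment on that plate too, with the same amount of HAI-1, and compare each format with its own wells lacking matriptase. If the mutant responds only to cotransfection, it has activity that added protein misses. Base your description of the allele on the cotransfected wells.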